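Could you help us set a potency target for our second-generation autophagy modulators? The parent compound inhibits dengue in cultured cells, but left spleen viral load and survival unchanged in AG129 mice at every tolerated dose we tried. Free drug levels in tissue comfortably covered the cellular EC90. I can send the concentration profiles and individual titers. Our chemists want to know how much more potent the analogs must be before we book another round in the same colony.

A potency target would assume that these mice can respond to your compound. They lack type I and II interferon receptors, and a drug aimed at autophagy could still depend on that signaling. In that case, even a far stronger analog might fail. I would proceed in this order.

First, and most importantly, run the parent against vehicle in infected bone marrow macrophages from your colony and from wild-type mice. Match conditions, stay below toxic concentrations, and measure RNA and infectious virus. Verify adequate replication in wild-type controls.

Second, express activity as log10(vehicle titer / treated titer) per genotype, and test for an interaction between genotype and treatment.

Third, choose the system for setting your target. If only wild-type cells respond, leave the mouse data out of the calculation and measure concentration responses in primary human cells. If both respond, take the animal failure seriously. If neither responds, investigate cell-type specificity before making analogs.

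Support for this concern is narrow, so confirm any genotype gap with receptor-blocking antibodies. Even a confirmed gap leaves efficacy in animals unproven.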